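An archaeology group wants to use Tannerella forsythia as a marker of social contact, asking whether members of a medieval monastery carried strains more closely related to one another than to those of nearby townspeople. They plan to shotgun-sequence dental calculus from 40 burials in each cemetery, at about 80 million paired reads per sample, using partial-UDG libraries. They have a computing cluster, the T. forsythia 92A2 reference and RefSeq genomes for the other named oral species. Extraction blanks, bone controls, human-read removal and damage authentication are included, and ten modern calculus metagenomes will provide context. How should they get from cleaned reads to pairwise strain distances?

Mapping to one reference and counting consensus differences works for cultured isolates, where every read comes from one strain of the intended species. Calculus holds a whole community accumulated over years. Which other organisms could supply reads that map to 92A2?

Human and environmental contamination are reasonably covered by read removal, blanks and bone controls. Partial UDG treatment confines most damage to the read ends, which can be trimmed. But an ancient oral relative of T. forsythia would carry authentic damage and be absent from the controls, so it would pass all these tests.

Would competitive mapping against RefSeq remove it? Only if something sufficiently similar were in the database. Oral Tannerella includes unnamed, uncultured lineages, and medieval mouths may have held others that are now rare. A panel of named species leaves their short, conserved fragments free to settle on 92A2. Ten modern samples cannot establish their absence from the burials.

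This matters because true differences between strains are sparse. Where a relative is abundant, its alleles could enter the consensus, making two people look alike because they share that relative. If diet or gum disease made it commoner in the monastery, the artefact could resemble social contact. Greater depth would not remove that bias.

The reference panel therefore needs expanding before any distances are calculated. They should assemble the better-preserved samples, recover Tannerella genome bins, and add those outside T. forsythia, together with public genomes of unnamed oral relatives, as decoys. They should then map competitively, retain reads uniquely assigned to 92A2, deduplicate, trim ends and call core-genome bases at roughly fivefold depth or more, masking repeats, mobile elements and recombinant tracts.

Afterwards, they should inspect each sample's allele frequencies. Localised mixed calls suggest residual mismapping, and those regions should be masked. Genome-wide mixtures suggest multiple strains, and samples lacking a clearly dominant one should be excluded. For the remainder, distance is the number of differences per jointly callable site, compared within and between cemeteries by permuting individuals' labels.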